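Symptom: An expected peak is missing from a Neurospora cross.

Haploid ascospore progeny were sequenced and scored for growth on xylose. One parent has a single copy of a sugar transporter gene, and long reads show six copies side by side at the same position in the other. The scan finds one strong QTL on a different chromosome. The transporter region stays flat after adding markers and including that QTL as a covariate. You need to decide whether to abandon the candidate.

Tandem arrays can gain or lose copies while their flanking markers remain unchanged. Progeny assigned to the six-copy parent may thus carry far fewer, weakening the peak. How commonly this occurs is uncertain, so check your own cross. For every scored culture, divide deduplicated depth over the repeat unit by depth over single-copy flanks, and compare the counts between haplotypes. Fit growth against those counts separately for each allele of the strong QTL, because one background may be unresponsive. Keep the candidate unless both slope intervals rule out a meaningful effect.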